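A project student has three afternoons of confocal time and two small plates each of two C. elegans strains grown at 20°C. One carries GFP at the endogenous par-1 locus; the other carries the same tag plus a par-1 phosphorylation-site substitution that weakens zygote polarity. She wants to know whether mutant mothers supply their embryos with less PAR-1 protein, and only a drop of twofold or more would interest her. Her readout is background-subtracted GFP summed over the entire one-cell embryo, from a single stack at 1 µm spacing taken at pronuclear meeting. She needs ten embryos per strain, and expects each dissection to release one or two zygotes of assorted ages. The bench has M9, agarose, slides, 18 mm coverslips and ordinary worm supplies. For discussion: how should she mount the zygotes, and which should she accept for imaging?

The usual mount is an agarose pad under a coverslip, which slightly flattens the embryo. Could that bias the comparison? Compression can affect cortical behaviour, but I am summing the whole embryo, and moving protein around doesn't change its amount. The mutant may have more PAR-1 in the cytoplasm and less at the cortex, so signal loss with depth could weight the strains differently. Both pools span the embryo's depth, though, and I can't see that, or sampling at 1 µm, producing a twofold error. Mild flattening actually shortens the light path and holds the embryo still, so spacer beads or a hanging drop would buy little.

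Selection could differ between strains too. If she recognises a good zygote by its posterior GFP crescent, or by pronuclei meeting towards the posterior, she could reject the most affected mutants. Contact between the pronuclei is visible in transmitted light and doesn't require normal polarity, so it works for both. A small difference in when they meet is unlikely to change a maternally supplied total twofold.

Should she take only embryos already at meeting? With one or two zygotes per dissection, that would waste most of them. Younger ones can develop on the slide. Those still in meiosis have immature eggshells and are vulnerable to pressure and M9, but once both pronuclei are visible they normally tolerate both. Twenty embryos means about seven per afternoon, which looks feasible if she waits for these.

I am confident the standard mount will do. She should cut gravid adults in M9 on an 18 mm coverslip and lower it gently onto a typical 2% agarose pad. She should accept any intact zygote with two visible pronuclei at or before meeting, regardless of GFP brightness, asymmetry or meeting position, follow it in transmitted light, and take the full stack at identical settings when the pronuclei touch.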